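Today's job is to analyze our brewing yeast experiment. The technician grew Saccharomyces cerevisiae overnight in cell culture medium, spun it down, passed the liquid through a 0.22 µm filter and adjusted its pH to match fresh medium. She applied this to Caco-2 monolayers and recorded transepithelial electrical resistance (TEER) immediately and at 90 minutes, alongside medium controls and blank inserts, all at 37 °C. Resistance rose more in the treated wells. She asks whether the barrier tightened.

My first question is what was actually sitting on the cells. When live yeast are there, TEER goes up nonspecifically for some six hours, possibly because they collect on the epithelium, and I would need dye flux to judge the junctions. Her preparation went through a 0.22 µm filter, which removes yeast cells. Nothing is left to settle or multiply, so resistance is a suitable readout and I can analyze it normally.

I'll subtract the blank from each reading and multiply by membrane area to get Ω·cm². For every insert, I'll divide the 90-minute value by the value taken just after addition. Then I'll compare those ratios between treated and control wells, showing the spread and treating independent experiments as the replicates. Temperature and pH were already matched, and the controls account for the disturbance of changing the liquid.

If the difference holds across replicates, I'll tell her that the conditioned medium tightened the barrier, as measured by TEER, over 90 minutes. The data she has collected are enough to answer that question.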